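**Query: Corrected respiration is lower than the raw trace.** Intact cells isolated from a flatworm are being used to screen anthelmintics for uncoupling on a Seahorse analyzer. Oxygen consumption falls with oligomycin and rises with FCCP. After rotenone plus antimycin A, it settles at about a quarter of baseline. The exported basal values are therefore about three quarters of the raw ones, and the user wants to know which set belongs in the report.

Oxygen consumption remaining after rotenone plus antimycin A can be treated as non-mitochondrial only when those inhibitors actually stop mitochondrial respiration. That condition can fail in intact Echinococcus multilocularis germinal layer cells, where one laboratory has observed no inhibition despite a response to uncouplers. Such a trace calls for scoring each well against its own pre-injection rate, but the behavior should not be presumed in other flatworm preparations.

Here the trace falls to a steady quarter of baseline. The inhibitors are working, and the corrected values belong in the report.

1. Use each well's final plateau as its non-mitochondrial rate.
2. Subtract that rate from the baseline, oligomycin and test compound readings.
3. Compare each candidate's rise above the oligomycin rate with vehicle and FCCP on the same plate.
4. Report responses and concentrations from at least three independent experiments.

The gap between raw and corrected values is expected and needs no repair. As usual, follow up any apparent uncoupler by checking for loss of membrane potential.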